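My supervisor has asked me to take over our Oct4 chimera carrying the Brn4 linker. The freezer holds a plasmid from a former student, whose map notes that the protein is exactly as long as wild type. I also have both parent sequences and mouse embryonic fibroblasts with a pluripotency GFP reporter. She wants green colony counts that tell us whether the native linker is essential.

"Essential" hangs on the difference between few colonies and none, and one stray arginine might make that difference. Equal length doesn't reassure me. Brn4 has a longer run of arginines and lysines leading into its homeodomain, and a swap made by counting positions could have carried the first one across.

Before thawing cells, I'll redraw the design. Models will give me the last equivalent residue of the POU-specific domain, after which Brn4 sequence begins. At the other end I'll bracket both basic runs in full, regardless of the database's domain boundary, and pin their ends together by gapping the shorter internally. Brn4 sequence stops before its bracket, and Oct4 restarts at the opening of its own, whatever that does to length.

Next I'll compare both junctions with the freezer plasmid. If its run is extended, I'll make the corrected version and assay both with wild type, matching expression by western blot. I can claim only the impairment found in both. Evidence for this effect covers just one paralog pair, so I need that direct comparison.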